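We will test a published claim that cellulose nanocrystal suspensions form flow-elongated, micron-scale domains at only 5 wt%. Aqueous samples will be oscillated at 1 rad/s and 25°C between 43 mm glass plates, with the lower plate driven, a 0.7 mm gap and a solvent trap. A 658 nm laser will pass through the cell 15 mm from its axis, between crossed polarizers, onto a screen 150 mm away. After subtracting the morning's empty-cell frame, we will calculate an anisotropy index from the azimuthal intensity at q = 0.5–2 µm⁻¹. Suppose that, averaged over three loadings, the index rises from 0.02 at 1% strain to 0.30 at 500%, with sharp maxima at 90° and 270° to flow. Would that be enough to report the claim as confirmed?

My q window corresponds to spacings of about 3 to 13 µm and falls roughly 8 to 32 mm from the beam on the screen. That is the right scale, and objects elongated along the flow would give maxima at 90° and 270°.

Could individually aligned crystals do it? For a typical length of 150 nm, qL is at most 0.3, so their form factor varies with direction by under 1%, far too little. Stretched bubbles also fail, since even an assumed 100 Pa stress is tiny against a capillary stress of about 14,000 Pa at 5 µm radius.

Alignment also makes the sample birefringent, however, with or without domains. An assumed birefringence of 0.0001 across 0.7 mm gives 0.67 rad of retardance, passing up to 11% of the light, against perhaps 0.01% for the empty cell. The actual leak depends on polarizer orientation, but even a tenth of that birefringence could raise it tenfold. Scattering from the glass, extinguished in the morning frame, could then appear increasingly with strain. Circumferential scratches or wiping marks lie along the flow and would give sharp streaks at exactly these angles. The driven plate also moves about 3.5 mm each way at 500% local strain, exposing glass that the static blank never sampled.

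I don't know that this stray light rivals the sample's scattering, but a normalized index cannot exclude it, and three loadings share the same plates. I am confident the result alone falls short of confirmation, although the domains may well be real.

I would hold the claim until I had run a nonbirefringent liquid of similar refractive index through the same oscillations, with the analyzer uncrossed to match the suspension's transmission at each strain. If its streaks are much weaker in absolute intensity than the suspension's, I would report the claim as supported.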